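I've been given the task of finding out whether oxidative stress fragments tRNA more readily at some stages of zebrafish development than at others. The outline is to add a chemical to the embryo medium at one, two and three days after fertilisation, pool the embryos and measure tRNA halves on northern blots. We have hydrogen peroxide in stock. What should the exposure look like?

I should try menadione first and compare it with arsenite and peroxide before starting the age series. In human U2OS cells, peroxide by itself barely induces halves, if at all, and N-acetylcysteine (NAC) blocks those from menadione while sparing those from arsenite. A blank peroxide blot could therefore fool me into thinking embryos don't cleave tRNA. Reports conflict between laboratories, and fish may behave differently again, so I need my own comparison.

I'll borrow the cell doses purely as opening guesses: 100 µM menadione, 500 µM arsenite and 1 mM peroxide for 2 hours. Those and vehicle will each be run with and without 5 mM pH-adjusted NAC. I'll score survival and probe for zebrafish 5′ tRNA-Gly-GCC halves, lowering or shortening any lethal exposure.

Menadione also gets a group with a non-thiol antioxidant, which must block cleavage before I blame oxidation. Ascorbate would generate peroxide, so I'll skip it.

If healthy embryos show the U2OS pattern, I'll use menadione at all three ages. If they don't, I'll adjust the exposures and take the agent my blots support.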